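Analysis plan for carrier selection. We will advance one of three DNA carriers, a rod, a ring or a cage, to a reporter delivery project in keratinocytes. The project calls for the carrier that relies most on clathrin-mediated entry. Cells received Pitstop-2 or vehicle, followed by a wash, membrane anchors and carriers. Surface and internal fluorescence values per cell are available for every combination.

**Expectation.** We anticipate decreases in both compartments, since pretreatment can impair binding even through synthetic anchors. Ranking by internal loss alone could select the carrier with the most drug-sensitive attachment. Evidence across shapes is lacking, so binding loss will be measured for each.

**Quality checks.** Included runs must have healthy cells, identical buffers and treatment order, and negligible internal stain without permeabilisation. A fluorescent complementary strand will report anchor loading.

**Initial analysis.** After background subtraction, we will calculate treated-to-vehicle ratios for surface (S) and internal (I) fluorescence within each replicate. I/S will serve only as a screen, because uptake need not scale with binding.

**Deciding analysis.** Each carrier will be titrated on vehicle-treated cells to build an internal-versus-surface curve. Carriers will be ranked by the fractional shortfall of inhibited cells below that curve at matching surface signal.

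**Decision.** The leader will advance after checks with a second attachment chemistry, unanchored carrier and binding at 4 °C. If none falls clearly below its curve, we will report that these data cannot support a choice.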